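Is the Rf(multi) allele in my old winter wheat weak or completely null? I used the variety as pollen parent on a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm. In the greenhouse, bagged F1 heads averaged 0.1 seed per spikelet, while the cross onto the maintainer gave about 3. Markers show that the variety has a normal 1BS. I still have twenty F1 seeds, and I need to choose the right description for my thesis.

It may well be neither. Some wheats give a practically sterile F1 in this system, yet the very same 1BS restores normally after a backcross, still as a single copy. Your fertile cross onto the maintainer tells you that the cytoplasm matters. It does not tell you that the allele is defective.

Plant your remaining seeds and use those plants as females with the 1RS.1BL maintainer. Genotype the offspring and keep the roughly 50% that have 1B + 1RS.1BL. Bag their heads and record seeds per spikelet plant by plant. On the same bench, grow the sterile tester, wheat-cytoplasm controls and plants with one dose of a known restorer.

That last group is your yardstick. One dose usually gives about 2 seeds per spikelet, so do not demand 3. If your plants match it, describe the allele as functional. I would expect that, although few varieties have been examined and nobody knows why such F1s fail. If they stay sterile, you need further backcrosses and a different tester before claiming a nonrestoring allele. For now, report only that this F1 was nearly sterile.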